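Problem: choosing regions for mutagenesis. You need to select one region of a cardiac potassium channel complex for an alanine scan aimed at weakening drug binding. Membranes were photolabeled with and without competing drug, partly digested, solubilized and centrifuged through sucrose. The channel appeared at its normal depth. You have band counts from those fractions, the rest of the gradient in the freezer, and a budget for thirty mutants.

A cleaved complex can lose a sizable domain in detergent and still reach nearly its normal depth. If that domain holds much of the label, peak counts could direct your mutants to a minor contact. Support for this behavior is limited, so test your preparation before ordering primers.

1. Examine all fractions and the pellet on gels for label and protein.
2. Identify competable bands by mass spectrometry. Upper fractions may mix channel pieces with other drug-binding proteins.
3. Add up each channel fragment's competable counts throughout the tube, scaling for the portion loaded. If released pieces hold a fraction f of the channel's label, multiply peak-only shares by (1 − f). Were f one half, an apparent 60% would become 30%.
4. Check recovery against undigested channel. Also run a labeled digest of purified channel without fractionation and look for bands the peak lacks, remembering that purification may change the pattern.

Choose from the completed map, including released regions. Strong labeling nominates a region for testing but does not measure its contribution to affinity.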